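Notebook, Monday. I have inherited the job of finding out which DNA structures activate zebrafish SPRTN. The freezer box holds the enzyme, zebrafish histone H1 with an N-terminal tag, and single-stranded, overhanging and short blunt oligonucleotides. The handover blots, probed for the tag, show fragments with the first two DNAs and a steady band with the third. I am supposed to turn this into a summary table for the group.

What would I see if the blunt DNA worked? With human SPRTN, short blunt duplexes mostly cause a C-terminal clip of about 2 kDa. That would leave my tag on roughly nine-tenths of the histone, probably within the same band. I cannot assume the fish enzyme behaves alike, but these blots cannot tell me, so that table cell stays open.

I need the signal on the piece that leaves. I will make H1 with a lone cysteine at its C-terminal tip, couple Cy5 to it, and clean out the spare dye. An N-terminal counterpart will check the end preference in this species.

My instinct is to run the gel longer for better separation, but that would throw away the evidence. Instead I will use Tris-Tricine, stop with the front still visible, and scan everything before staining.

I will write "activates" if even the lowest band grows over time beyond the minus-DNA and minus-enzyme lanes, with full-length fluorescence falling. Purified duplex and a catalytically dead mutant will guard against stray single strands and contaminating proteases. My table must also specify DNA length, topology and salt, since the answer may change with each.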